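An adhesion protein can look dispensable for cell rearrangement when removed from a whole group of cells, even though removing it from only some disrupts the process. This happens in the Drosophila pupal retina, where four cone cells exchange neighbors: one pair loses contact while the other gains it. Knocking down Hibris in all four has little effect, but knockdown confined to cells losing contact blocks the exchange in a sizeable minority of clusters. Animals entirely mutant for its binding partner, Roughest, appear to rearrange these cells normally, yet losing Roughest from just the pair gaining contact also makes a sizeable minority fail.

Cells outside the rearranging group matter too. Losing Roughest from both pigment cells that surround the quartet disrupts the exchange in most clusters, although Hibris knockdown there does not. Both proteins sit at the group's outer boundary and are undetectable between the cone cells, so a lack of signal at the shrinking or forming junction is no reason to dismiss a candidate.

A normal-looking whole-animal mutant therefore answers a narrower question than it seems to. It has no boundaries between mutant and wild-type cells, so no sample size will reveal what happens at them. One possible reason these boundaries matter is that junctions compete through relative adhesion, a balance that uniform loss would preserve. Another is that patchy loss disturbs Notch signaling between neighbors. Either way, a defect from an imposed difference does not prove that a natural difference drives the rearrangement.

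To expose these effects, make mosaics: marked clones homozygous for your existing allele or expressing your RNAi. Record which cells are mutant in each cluster, including the surrounding ones. Group clusters by whether the mutant cells normally lose contact, gain contact or surround the group, and by whether one or both of each pair are affected. Keep these classes separate, because only some clusters fail even in sensitive classes, and pooling dilutes the effect.

Once wild-type clusters in the same tissue have finished rearranging, compare the fraction defective in each mixed class with that in clusters whose rearranging and surrounding cells are all mutant. More defects in a mixed class means that uniform loss hides an effect.

This behavior is known for one pair of binding partners in one slow, stereotyped rearrangement. Whether it extends to other adhesion families, other tissues or fast, myosin-driven exchanges isn't established. Uniform loss is fine for asking whether rearrangement can finish when every cell is depleted. Before concluding that an adhesion protein has no role, make mosaics and score them by position.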